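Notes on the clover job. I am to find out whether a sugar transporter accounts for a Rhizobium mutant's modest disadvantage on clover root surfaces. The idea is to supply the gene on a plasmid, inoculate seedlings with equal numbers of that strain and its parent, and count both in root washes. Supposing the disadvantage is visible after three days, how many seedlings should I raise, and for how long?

Three days would do for seeing the disadvantage, but I also need to see it reversed, and those needn't happen together. With subtle Pseudomonas syringae effector mutants competing in bean leaves, plasmid rescue trails the defect and takes about two weeks to become largely complete. For Rhizobium on roots I should allow for such a lag without counting on it. Extra seedlings are cheap compared with recloning a plasmid that was fine.

I'll keep the transporter's native promoter and ribosome-binding site. I need two mixtures, parent with complemented mutant and parent with empty-vector mutant. For each, the index is the mutant-to-parent ratio in the wash divided by that in the inoculum.

Rescue means a significantly higher index with the gene than with the empty vector. Two indices near 1 would tell me nothing, while two that stay low late would send me to measure the construct's cost and try a single-copy version.

I'll sow enough for three replicates per mixture at day 3 and again about ten days later, moving that harvest back if root counts haven't long since levelled off. I'll run it twice and judge the plasmid on the plateau harvest.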